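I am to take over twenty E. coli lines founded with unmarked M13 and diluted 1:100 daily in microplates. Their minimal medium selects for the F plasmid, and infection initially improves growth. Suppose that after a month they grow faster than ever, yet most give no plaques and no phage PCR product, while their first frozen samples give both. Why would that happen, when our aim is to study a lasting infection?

I would conclude that those lines had lost the phage. M13 can do this in most populations passaged without fresh hosts, even when it helps growth at first. The fast growth is no contradiction, because the bacteria adapt on their own.

Why the residents fail to sustain it is unsettled. Imperfect inheritance produces phage-free daughters, which may build up. Alternatively, resistant mutants may take over. Our selection keeps the plasmid, but guarantees neither a functioning receptor nor infection. Exposing PCR-negative colonies to the original phage would tell me whether they are susceptible now, though it wouldn't prove how the loss began.

I can act without knowing the cause, since a daily supply of ancestral hosts maintains M13 in this regime. Each new well needs 196 µl of medium, 2 µl of the old culture and 2 µl of hundredfold-diluted overnight uninfected ancestor. The price is gene flow and horizontal transmission.

I'll restart from the phage-positive stocks, supplement the controls too, and freeze and spot-test every line weekly.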